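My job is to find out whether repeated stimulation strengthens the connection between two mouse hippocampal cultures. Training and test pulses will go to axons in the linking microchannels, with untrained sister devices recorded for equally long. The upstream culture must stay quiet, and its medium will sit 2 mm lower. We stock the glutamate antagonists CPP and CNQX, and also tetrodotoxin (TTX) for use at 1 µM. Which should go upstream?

Drift could mimic plasticity, but the untrained sisters cover that. The choice really turns on what each drug would do just beyond its intended territory. Compartments that share fluid are seldom perfectly separate, so the safer inhibitor is the one to which the neighbouring process is indifferent.

Next door, I need axons to carry spikes. Receptor antagonists allow that. TTX gives more complete silence, but costs roughly 90% of evoked downstream responses despite the opposing flow, probably by creeping into the channels. Most of my training would never arrive, and I could wrongly conclude that the connection can't strengthen.

I'll take CPP and CNQX, at 50 µM each. After 20 minutes of settling, I'll check that test pulses no longer evoke upstream bursts and still drive the downstream side. A few intrinsic or backward-travelling spikes may remain upstream. Since the blockade can shift response timing, I'll take my pre-training reference with both antagonists already present.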